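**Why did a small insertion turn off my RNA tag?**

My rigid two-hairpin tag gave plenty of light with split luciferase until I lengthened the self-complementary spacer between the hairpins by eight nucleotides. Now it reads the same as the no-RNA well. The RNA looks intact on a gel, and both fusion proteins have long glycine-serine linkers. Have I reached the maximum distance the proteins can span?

**Best answer:** Convert your insertion to base pairs, then multiply by 33 degrees. Eight self-pairing nucleotides make about four pairs, or 130 degrees, although counting each nucleotide would suggest 264. You have probably turned the reporter halves away from each other, which flexible linkers cannot be trusted to fix. Try going longer, to around 18 to 22 added nucleotides. That approaches a full turn, where distance weakens the signal without eliminating it. Evidence comes from just one scaffold family, so check folding and test intermediate lengths too. A rebound would rule out a simple limit on reach.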